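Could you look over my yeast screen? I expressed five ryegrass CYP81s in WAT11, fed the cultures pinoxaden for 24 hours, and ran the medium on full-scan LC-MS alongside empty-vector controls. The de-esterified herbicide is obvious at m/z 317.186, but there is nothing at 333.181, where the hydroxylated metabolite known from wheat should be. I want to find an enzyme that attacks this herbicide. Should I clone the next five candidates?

First reopen your files and extract m/z 347.160. That is the carboxylic acid (+29.974 Da), the product to expect after 24 hours. The wheat metabolite is a primary benzylic alcohol, and in yeast it can be oxidized further until none is detectable. Yeast reductases will not necessarily preserve it, because alcohol and aldehyde interconvert while acid formation is effectively irreversible.

Extract the aldehyde at 331.165 too, and inspect even small peaks. Accept the acid if it exceeds empty-vector background and is confirmed by fragmentation or a standard. That supports hydroxylation by your P450, although whether the P450 or the host finishes the oxidation is unsettled. To explore this, sample at 1, 3 and 6 hours and feed the alcohol to empty-vector yeast.

For clones that remain blank, feed tralkoxydim to check that the enzyme works. Even if it does, test pinoxaden in microsomes before discarding the clone, since cells can oxidize an easy substrate and still miss activity toward another.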